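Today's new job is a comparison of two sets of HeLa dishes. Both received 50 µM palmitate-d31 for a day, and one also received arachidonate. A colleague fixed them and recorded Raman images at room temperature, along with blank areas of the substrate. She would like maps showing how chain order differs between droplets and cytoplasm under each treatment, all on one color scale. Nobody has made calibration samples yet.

My first thought is to blend the labeled palmitic acid with oleic acid. But palmitate-only droplets can give an ordered band that such blends do not reproduce. They seem to mix unevenly, and the liquid ones are too disordered. What should resemble those droplets is nearly pure DPPC-d62, and diluting it with DOPC should cover the rest of the cell.

So I will dry chloroform mixtures on calcium fluoride at x = DOPC/DPPC-d62 = 0, 0.5, and so on to 8, checking about ten positions apiece for agreement. The 2000–2300 cm⁻¹ bands, slope-corrected and normalized, get regressed on x with cubic Hermite pieces to give y(x). Each sufficiently bright pixel is then fitted as nonnegative amounts of y(x) and blank, plus a straight line. Its x sets the color.

I expect palmitate-only droplets near 0, cytoplasm around 2–4, and arachidonate droplets as high as 5–8. The evidence for this scale is largely visual, so I will overlay both treatments on the standards myself. Anything peaking below pure DPPC-d62 gets a separate out-of-range color.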